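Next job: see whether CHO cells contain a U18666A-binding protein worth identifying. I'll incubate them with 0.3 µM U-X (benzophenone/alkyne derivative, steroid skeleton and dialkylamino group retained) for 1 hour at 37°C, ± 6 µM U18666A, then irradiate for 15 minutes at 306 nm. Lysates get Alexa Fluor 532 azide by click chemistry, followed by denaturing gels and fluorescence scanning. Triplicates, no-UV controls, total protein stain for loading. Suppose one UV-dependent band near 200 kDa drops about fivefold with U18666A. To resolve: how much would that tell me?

Benzophenone crosslinks to whatever is nearby, so a greasy probe will label some proteins just because they sit in membranes. UV dependence shows that the band comes from photocrosslinking, and the total protein stain rules out unequal loading. The competition is the informative part. Incidental contacts should not be readily saturated, whereas a limited binding site should be, and losing about 80% of the signal with a 20-fold excess of the parent compound fits such a site well.

Could U18666A instead just reduce the probe's access? Both are lipophilic amines that collect in acidic compartments. To explain the result that way, 6 µM competitor would have to eliminate most of the local probe accumulation. Substantial lysosomal neutralisation by such amines generally takes tens of micromolar, and reduced uptake should dim labelled proteins broadly, so it is a poor explanation for a fivefold loss in one band. Nor can the competitor shade the probe, since it absorbs negligibly at 306 nm at this concentration.

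If the drop holds across the triplicates, I would have good evidence that CHO cells contain a protein migrating near 200 kDa that binds U-X at a saturable site competed by U18666A. Its identity and role in the drug's effects would be the next questions. That is enough to justify clicking on biotin, enriching the labelled protein with and without competitor, and identifying it by mass spectrometry.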